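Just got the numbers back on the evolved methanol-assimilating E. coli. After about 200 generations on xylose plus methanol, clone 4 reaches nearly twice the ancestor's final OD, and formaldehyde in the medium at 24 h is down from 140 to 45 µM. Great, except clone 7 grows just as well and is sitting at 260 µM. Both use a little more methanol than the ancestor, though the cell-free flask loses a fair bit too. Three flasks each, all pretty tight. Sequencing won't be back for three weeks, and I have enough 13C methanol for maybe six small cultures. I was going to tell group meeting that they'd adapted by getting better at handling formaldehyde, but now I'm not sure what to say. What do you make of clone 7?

Clone 7 has probably found a different solution, and it shows that low formaldehyde in the medium is not required for the improved yield. My best guess is that it makes formaldehyde faster or oxidizes less of it, and tolerates the excess. Losing frmA activity, if your ancestor still has it, would fit, since that leaves more formaldehyde for assimilation.

The next possibility is that both clones mainly got better at using xylose, with formaldehyde incidental. That deserves attention because the extra methanol use is small. Subtract the cell-free loss and ask whether the remaining carbon could account for the extra biomass. Finally, a single 24 h sample may catch different growth phases. Formaldehyde can rise once xylose runs out and the acceptor for assimilation dwindles, so clone 7 may just have finished earlier.

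Before spending any label, grow all three strains on xylose with and without methanol, in triplicate, following OD, xylose, methanol and formaldehyde. An advantage that persists without methanol points to general adaptation, and the time course will expose a late spike. Check dry weight too, since cell shape can change OD. Then test growth with 0 to 1 mM formaldehyde, and clearance of a 200 µM pulse by washed cells, to separate tolerance from removal.

If the advantage needs methanol, use the six labeled cultures for duplicates of the ancestor, clone 4 and clone 7, in sealed flasks with ample headspace. Measure 13C in protein-derived amino acids, with unlabeled cultures for natural abundance. Higher enrichment supports better assimilation, while unchanged enrichment suggests that methanol is helping another way, such as supplying energy. Otherwise, save the label until the sequences arrive.

At group meeting, I would say: "Both clones reach nearly twice the ancestor's OD, but their formaldehyde levels at 24 hours moved in opposite directions. They may have adapted differently, and I'm testing whether the gain depends on methanol."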